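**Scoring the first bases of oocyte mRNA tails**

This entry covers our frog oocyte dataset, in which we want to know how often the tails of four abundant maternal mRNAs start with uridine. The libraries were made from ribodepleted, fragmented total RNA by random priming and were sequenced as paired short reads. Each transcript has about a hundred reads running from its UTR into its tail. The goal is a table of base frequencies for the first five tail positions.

Uridine at the start of a tail can be greatly overstated when tails are recovered by 3′ adapter ligation and gene-specific PCR. Such amplicons need confirmation from an independently prepared library. These libraries were randomly primed from fragmented RNA and never passed through that procedure, so go ahead and tabulate the reads in hand.

1. Collect the reads spanning each transcript's UTR and tail, merging overlapping mates. Require enough UTR to identify the gene, because a run of adenosines alone could come from almost any message.

2. Trim sequencing adapters and remove poor-quality reads. Either could otherwise contribute bases that would be mistaken for unusual tail residues.

3. Locate each junction against the genome. Cleavage sites vary, and a uridine encoded at the end of the UTR should not be scored as an added base.

4. Count each base at positions one through five, counting each fragment once. Divide by the number of tails that reach the position in question, since reads that stop earlier carry no information about it.

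5. Report each transcript separately, with counts beside the fractions and a binomial confidence interval. A hundred reads readily distinguish common uridine from rare uridine, but will not resolve differences of a few percentage points.

6. Read the table as an estimate of how these tails begin, and name the library type in the legend so that others can compare like with like. Make no claims about full length or terminal bases, because randomly primed fragments usually do not preserve the whole tail.

File the table with the alignments and trimming settings so that a colleague can reproduce it. No additional library is needed for this descriptive question.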